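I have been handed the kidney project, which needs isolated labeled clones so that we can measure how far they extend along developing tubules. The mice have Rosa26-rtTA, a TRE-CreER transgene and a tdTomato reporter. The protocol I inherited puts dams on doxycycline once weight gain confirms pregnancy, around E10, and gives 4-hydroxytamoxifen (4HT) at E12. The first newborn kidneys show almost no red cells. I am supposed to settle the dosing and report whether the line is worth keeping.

A quick verdict of "needs more 4HT" or "useless in kidney" could blame the wrong thing. Our Tet promoter sits idle for ten days, and idle Tet promoters can lose inducibility during development, probably by epigenetic silencing. If these cells can no longer make CreER, extra 4HT has nothing to activate.

So I need to test the doxycycline start first. For retina, with both components at Rosa26, the window is E2–E4, and after about E5 is too late. I cannot assume that holds for our transgene or tissue.

I will assign dams by plug date to start at E3 or E10, using a trial concentration of 1 mg/mL in water through E13 and identical 4HT at E12. I will add early doxycycline alone for background, and doxycycline from conception plus 4HT as my positive control, with several litters each.

If the early start restores labeling, I will fix it and titrate 4HT. Background would call for less doxycycline or an E4 start. I also must not count every patch as one clone, because related cells that stayed inducible could recombine separately.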